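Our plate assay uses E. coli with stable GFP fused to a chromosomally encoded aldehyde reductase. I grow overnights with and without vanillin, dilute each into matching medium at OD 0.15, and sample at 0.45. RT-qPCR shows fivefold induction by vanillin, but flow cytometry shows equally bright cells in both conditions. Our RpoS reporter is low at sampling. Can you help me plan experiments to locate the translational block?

First run both overnights through the cytometer beside steadily growing untreated cells. A third of your sampled biomass is inherited (0.15/0.45), and stable GFP comes with it. Untreated overnights can accumulate metabolites that induce the reductase, while treated ones clear vanillin and relax. Your control could thus start brighter, concealing real induction. Neither matching media nor low RpoS excludes this.

Then repeat after about eight doublings in exponential growth, replenishing vanillin. If the fluorescence ratio approaches the transcript ratio, carryover is the likely explanation. Pursue translation if the gap persists.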